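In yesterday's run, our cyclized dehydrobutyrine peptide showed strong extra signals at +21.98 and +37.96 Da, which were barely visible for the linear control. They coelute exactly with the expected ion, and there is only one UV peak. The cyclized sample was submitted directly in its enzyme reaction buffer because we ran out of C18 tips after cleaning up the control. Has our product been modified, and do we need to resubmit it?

Your product is almost certainly unmodified. Those shifts match sodium (+21.982 Da) and potassium (+37.956 Da) replacing a proton during ionization. Exact coelution and a single UV peak support that, and the reaction buffer explains why the adducts are stronger than in your desalted control.

You don't need to resubmit if you only wanted to confirm the mass. Assign it from the protonated ion and annotate the other two as adducts. Their spacing should be about 10.99 and 18.98 m/z for doubly charged ions.

A rerun is worthwhile if you need a quantitative comparison with the control, a clean figure or more signal for MS/MS. Use a C18 tip or cartridge, wash with 0.1% formic acid, and elute with about 60% acetonitrile containing the same acid. Without tips, dilute five- to tenfold in 0.1% formic acid in a polypropylene vial, hold at low organic for a few minutes, and divert the salt front to waste. The adducts should shrink relative to the protonated ion.

If your ring forms by cysteine addition to a dehydro residue, cyclization is mass neutral, so confirm closure separately with N-ethylmaleimide, which adds 125.05 Da per free cysteine.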